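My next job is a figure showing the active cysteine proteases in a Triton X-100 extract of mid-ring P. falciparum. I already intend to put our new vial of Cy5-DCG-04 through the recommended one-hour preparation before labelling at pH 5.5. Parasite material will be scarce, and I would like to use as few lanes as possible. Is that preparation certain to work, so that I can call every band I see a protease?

No, I can expect a cleaner lane, but I can't count on every band being a protease. Used straight from DMSO, the ethyl ester tags a number of proteins in these extracts, few of them active cysteine proteases. Dilute NaOH does improve the specificity in exactly my kind of sample. That doesn't guarantee that all the background goes, and the benefit isn't established for other batches, such as this vial.

So the preparation stays. I'll hold the probe at 100 µM in 10 mM NaOH and 10% DMSO for 1 h, then use it at 1 µM for 1 h at room temperature and pH 5.5. The control lane stays too, with extract given 10 µM ALLN for 30 min before the probe.

Just once, I'll spend two more lanes on untreated ester, with and without ALLN, loading equal protein across the gel. That will show whether treating this vial preserves the sensitive bands and dims the others. For the figure, I'll use treated probe and mark only the bands missing from the ALLN lane.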